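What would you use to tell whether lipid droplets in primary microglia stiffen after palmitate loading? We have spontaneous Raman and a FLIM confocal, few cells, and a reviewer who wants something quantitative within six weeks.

I'd use spontaneous Raman on individual droplets, because it reports chain order directly and needs few cells.

1. Load cells with 100 µM palmitate on BSA for 6 and 24 hours, checking viability first. Include BSA alone and oleate, which provides fluid droplets for comparison.
2. Measure live at 37 °C in phenol red free medium, since cooling can crystallize saturated lipid. At 532 nm, start with 5 to 10 mW for 2 to 5 seconds.
3. Make the 2880/2850 cm⁻¹ ratio your main readout, supported by 1130/1080. Both rise with order. Report 1655/1440 too, to track unsaturation.
4. Calibrate against tripalmitin and triolein mixtures at the same temperature.
5. Aim for five droplets in each of 15 cells per condition, from three or four preparations, and run statistics on preparation means.

Allow one week for a pilot on standards or BV-2 cells, three for measurements and two for analysis and repeats.

If the reviewer specifically wants viscosity, or the spectra are too weak, use FLIM with a BODIPY molecular rotor calibrated in methanol and glycerol mixtures. It is faster, but the dye may be excluded from crystalline regions. In your response, describe the Raman result as chain order, since it doesn't measure mechanical stiffness.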